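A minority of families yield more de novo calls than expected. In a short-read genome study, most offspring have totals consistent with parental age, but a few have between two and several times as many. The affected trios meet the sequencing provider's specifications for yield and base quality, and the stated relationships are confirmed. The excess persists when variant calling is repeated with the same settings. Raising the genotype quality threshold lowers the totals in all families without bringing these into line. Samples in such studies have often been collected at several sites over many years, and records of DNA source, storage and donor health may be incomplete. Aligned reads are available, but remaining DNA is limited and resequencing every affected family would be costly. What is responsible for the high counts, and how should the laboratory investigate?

The likeliest explanation is that the extra calls reflect the DNA samples, particularly somatic mutations in the offspring's material. True germline hypermutation is rare. Repeat calling and stricter genotype quality cannot separate these, because both produce well-supported variants.

Start with the existing reads. For each outlier and a few normal trios, plot the calls by allele fraction, genomic position and substitution type, then look for these causes, in roughly this order.

- Cell line DNA or clonal haematopoiesis in the offspring gives scattered calls, often below 50% allele fraction, although a fully clonal line can reach 50%. Check DNA source and donor age, and use primary or non-blood tissue.
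- Contamination of the offspring's sample gives low-fraction calls that are mostly common population variants. Check with VerifyBamID2, then filter by population frequency or replace the sample.
- Inherited alleles missed in a parent give calls near 50%, often at known variants. Scattered calls at low parental depth need a depth filter of about 20 reads. A regional cluster suggests that a clone in a parent's blood has lost the transmitted haplotype, which can pass depth filters. Check both parents there for loss of heterozygosity and occasional alternate reads, then mask the segment and see whether the remaining count fits their ages.
- DNA damage or amplification gives low-fraction calls, often C>A or C>T with read orientation bias. Filter on that bias or make a new PCR-free library.
- Germline hypermutation gives novel, scattered calls near 50%, with the excess usually phasing to one parent. Ask about chemotherapy before conception and examine parental repair genes.

Phasing is especially useful, since somatic mutations in the offspring fall equally on both parental haplotypes, whereas normal germline mutations are about 80% paternal. Alleles lost from a parent's blood also phase to one parent and appear in the offspring's other tissues, so check position before calling an excess germline. Also compare outliers by collection site and batch.

Save the remaining DNA for unresolved families. Deep amplicon sequencing of 20 to 30 calls in each trio, ideally including a second tissue from the offspring (or from the parent, for a regional cluster), should settle most. Resequence only those still unexplained, and exclude them from rate estimates meanwhile, reporting results with and without them.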